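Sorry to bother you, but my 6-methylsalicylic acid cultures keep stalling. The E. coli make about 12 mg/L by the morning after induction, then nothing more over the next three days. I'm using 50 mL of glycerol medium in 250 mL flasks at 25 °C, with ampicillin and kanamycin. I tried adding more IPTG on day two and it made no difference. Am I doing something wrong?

Probably not. Production often stops as E. coli enter stationary phase, because malonyl-CoA supply falls and the cells make little fresh synthase. IPTG isn't consumed, so adding more wouldn't help, and your temperature and flask volume are reasonable.

These are the causes I would consider, in order:

1. The culture has run out of nutrients or turned acidic. Measure OD, pH and, if possible, glycerol when it stalls. If the pH is below about 6, include 100 mM MOPS or phosphate at pH 7.2 next time. Otherwise, try feeding 5 g/L glycerol and 1 g/L ammonium chloride daily. Baffled flasks at 220 to 250 rpm help limit acid formation.

2. Malonyl-CoA is limiting even in well-fed cells. Adding about 20 mM malonate to a strain expressing matB and matC provides a separate supply. Avoid cerulenin, since it also inhibits your synthase.

3. The synthase is losing activity. Compare soluble protein from the first and third days. If it disappears or aggregates, induce with 0.05 to 0.1 mM IPTG at 18 to 20 °C.

4. Cells are losing the ampicillin plasmid, because the antibiotic is quickly destroyed. Plate a stalled culture without antibiotics and patch colonies onto each drug. If many are sensitive, use fresh transformants, wash the starter cells and switch to 100 µg/mL carbenicillin.

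The quickest test is to split a stalled culture three ways. Leave one portion alone, neutralise and feed the second, and resuspend the third in fresh medium with IPTG and antibiotics. Measure new product the next day. Recovery after feeding points to nutrients or pH, while recovery only in fresh medium suggests an inhibitor such as acetate or another missing nutrient. No recovery points to the other three causes.

If you just need material soon, run several flasks and harvest the morning after induction. Acidify the supernatant to pH 2 to 3 before extracting with ethyl acetate, since the product extracts poorly at neutral pH.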